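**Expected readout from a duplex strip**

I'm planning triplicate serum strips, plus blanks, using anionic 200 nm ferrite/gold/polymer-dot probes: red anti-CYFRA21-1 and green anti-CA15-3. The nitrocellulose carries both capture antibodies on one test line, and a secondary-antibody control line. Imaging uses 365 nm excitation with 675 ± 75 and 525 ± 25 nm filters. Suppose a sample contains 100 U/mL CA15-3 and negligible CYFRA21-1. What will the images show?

The green image will show a clear test line, while the red image will show that position at or near background. The control line will appear in both images, and blanks should show only the control line.

At 100 U/mL, roughly three times the usual clinical cutoff, CA15-3 will bridge green probes to their capture antibody. Red probes have almost no CYFRA21-1 to bridge them, so they flow past the test line. The secondary antibody captures both probe types regardless of antigen.

Could sharing one line make CYFRA21-1 appear present? That would require substantial cross-binding or spectral leakage. CA15-3 is a MUC1 mucin antigen and CYFRA21-1 is an unrelated cytokeratin 19 fragment, so antibody cross-recognition is unlikely. The probes' negative charge also discourages them from sticking to each other. Your filters pass 500–550 and 600–750 nm, so any green emission tail reaching the red image should be faint beside the green signal. The triplicates should read as CA15-3 positive and CYFRA21-1 negative.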